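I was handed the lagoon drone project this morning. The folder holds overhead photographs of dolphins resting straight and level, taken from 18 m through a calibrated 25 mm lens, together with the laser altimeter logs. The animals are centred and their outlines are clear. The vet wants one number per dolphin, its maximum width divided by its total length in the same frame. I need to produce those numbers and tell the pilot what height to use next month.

A hasty recommendation to fly higher would cost me pixels across the body and gain nothing. I would give that advice if I needed lengths in metres scaled by the laser. In that case, tilt and poor returns from water can produce height errors of a few tenths of a metre, roughly 2% at 18 m, and climbing to around 45 m dilutes them.

But the vet wants a ratio within one frame. Width and length are both multiplied by pixel pitch × height / focal length, so that factor cancels even when the height is wrong. The altimeter never enters my answer.

What remains is mainly edge marking and posture. Width is the shorter measurement and suffers most from a misplaced pixel, so the close view is useful.

I will select sharp frames without roll or splash, mark both distances, and divide the pixel counts. Then I will average the ratios for each animal and report their spread, marking a subset again to check my consistency. I will tell the pilot to stay at 18 m.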